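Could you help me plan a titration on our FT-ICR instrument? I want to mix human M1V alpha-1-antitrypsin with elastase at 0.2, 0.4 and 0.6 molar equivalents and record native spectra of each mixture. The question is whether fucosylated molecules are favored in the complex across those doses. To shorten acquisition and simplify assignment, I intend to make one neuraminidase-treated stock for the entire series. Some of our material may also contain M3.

Run the titration on untreated protein as well. Monofucosylated M1V gives a higher ratio of elastase complex to free inhibitor than non-fucosylated M1V, and neuraminidase treatment abolishes the difference without removing fucose. Expect the same risk on your instrument, since extra resolution cannot undo the sample preparation.

1. Divide the stock in three. Leave one part untreated. Digest another overnight at 37°C in 100 mM sodium citrate, pH 5.5, with 1 unit of neuraminidase per 50 μg of protein. Incubate the third identically without enzyme.
2. Exchange them all into 200 mM ammonium acetate and give each the same three elastase doses.
3. Match peaks differing only by one fucose, 146 Da. Two fucoses (292 Da) can pass for one sialic acid (291 Da). Treat M1V and M3, 14 Da apart, separately, as M3 shows no detectable fucose effect.
4. At each dose, calculate F = (complex/free intensity, monofucosylated) ÷ (complex/free intensity, non-fucosylated). Values above one mean relatively more fucosylated complex. F is not a binding constant.
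5. Repeat independently to estimate scatter, and compare the preparations dose by dose.

Why the difference disappears is unsettled. Core fucose at Asn271 may change how the glycan's sialylated tips touch the reactive center loop, but that has not been tested directly. Overall charge loss or the acidic incubation could instead alter elastase capture or signal response. If your enzyme-free sample shifts, the incubation contributes, and gentler conditions are worth trying. A shift only with enzyme cannot separate a lost contact from charge loss.

None of these explanations changes the plan. Use digested stock alone only if F agrees across all three preparations, with scatter below any effect you care about, and only for that variant, pair and protease. If the untreated peaks cannot be resolved, restrict your claims to digested material. Otherwise, take your answer about native binding from the untreated titration.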